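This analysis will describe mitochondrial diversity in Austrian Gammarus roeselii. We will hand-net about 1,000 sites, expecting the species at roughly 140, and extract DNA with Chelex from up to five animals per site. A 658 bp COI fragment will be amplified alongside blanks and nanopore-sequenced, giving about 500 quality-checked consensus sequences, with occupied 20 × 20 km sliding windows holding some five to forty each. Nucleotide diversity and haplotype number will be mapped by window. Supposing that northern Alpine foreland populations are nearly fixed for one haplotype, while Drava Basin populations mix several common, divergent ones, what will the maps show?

The main concern is that windows contain between five and forty sequences, so a thinly sampled one could look impoverished because haplotypes were missed. This affects the two measures differently. Nucleotide diversity is the average difference between pairs of sequences and depends mostly on common haplotypes. Small samples make it noisy without systematically lowering it much, although a window containing one site describes only that population. Haplotype number does rise with sampling effort.

An unfavourable comparison shows the size of that effect. Five animals from a Drava population with four equally common haplotypes would reveal about three on average, and would all match only about 0.4% of the time. Forty animals from a northern population that is 98% one haplotype would typically reveal one or two. Uneven sampling could therefore produce ties or reversals in individual counts, but erasing the regional contrast would require Drava windows to be consistently tiny and northern ones to be both heavily sampled and rich in rare variants. Even then, nucleotide diversity would separate them.

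Nanopore errors could also create false haplotypes in the north. However, consensus calling removes most random errors, and residual homopolymer indels are conspicuous as frameshifts in COI. One wrong base in one of twenty sequences adds only about 0.00015 to nucleotide diversity. By comparison, four equally common haplotypes differing by an illustrative 1–2% give roughly 0.008–0.015.

The maps should therefore show the supposed contrast. The northern Alpine foreland will have nucleotide diversity near zero and usually one or two haplotypes per window, while the Drava Basin will stand out with much higher nucleotide diversity and several haplotypes per window. The nucleotide diversity map will be the cleaner of the two, with haplotype counts somewhat patchier where sampling is thin. The northern uniformity can be read as real for this mitochondrial marker.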